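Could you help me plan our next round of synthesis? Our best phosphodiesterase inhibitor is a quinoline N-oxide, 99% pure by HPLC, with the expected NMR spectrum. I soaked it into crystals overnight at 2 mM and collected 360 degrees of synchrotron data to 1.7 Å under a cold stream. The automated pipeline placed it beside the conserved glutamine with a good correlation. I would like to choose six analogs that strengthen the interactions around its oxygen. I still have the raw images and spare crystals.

First establish where that oxygen is, using a simulated-annealing omit map calculated without the ligand or nearby waters. A quinoline N-oxide can rearrange, apparently during data collection, so that its oxygen ends up on carbon. The 2-quinolone is the likeliest product. Your purity data describe only what you soaked in, and a good correlation can hide one misplaced atom.

Use the fused rings and substituents to fix the orientation and exclude a flipped pose. Then see which ring atom the oxygen density joins. Look also at the pipeline's difference map. A negative peak on oxygen alone suggests loss, but an accompanying positive peak 1.2–1.4 Å from a neighboring carbon suggests migration.

If migration is possible, make a dictionary for each isomer, with N–O near 1.30 Å and lactam C=O near 1.24 Å, and run identical refinements. Favor the one with cleaner local difference density, an oxygen B-factor in line with the ring, and sensible partners. Watch that glutamine, because the quinolone's nitrogen donates a hydrogen bond. R-free will not settle this. Build both species only if both oxygen sites have density.

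Next, process early and late images separately, provided each set is complete enough. Growth of the new site implicates X-rays. Unchanged maps leave open rapid or earlier conversion. Chromatography of your unexposed crystals may help, whereas intact mass is the same for both isomers. This behavior is thinly documented, so your ligand may well be intact.

Deposit what the density supports under its own chemical definition, naming both the soaked and the modeled compound. If oxygen is on nitrogen, go ahead and design around its contacts. If it is on carbon, those contacts cannot explain your inhibitor's potency and should not select your six analogs. If you cannot tell, retain the N-oxide, state the doubt, and treat those designs as tentative.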